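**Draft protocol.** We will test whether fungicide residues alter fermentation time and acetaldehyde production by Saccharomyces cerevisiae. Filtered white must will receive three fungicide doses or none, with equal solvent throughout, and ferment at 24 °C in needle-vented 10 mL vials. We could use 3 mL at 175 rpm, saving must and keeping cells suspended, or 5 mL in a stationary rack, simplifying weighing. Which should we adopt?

**Comments.** Solvent toxicity will not confound the doses, since every vial receives the same amount.

The larger issue is that your options expose the liquid to the headspace very differently. When a shallow culture is swirled, its surface is continually renewed, and gas exchange becomes an unplanned treatment whose strength may vary among vessels.

In your first option, that treatment is probably oxygen. Extra scatter in fermentation time could conceal a modest fungicide effect, while a high acetaldehyde background could swamp a chemical one. You might wrongly declare the residue harmless.

Take the second option. Static 5 mL fills are the most repeatable of those tested, while shaken 3 mL fills are the least, and can yield far more acetaldehyde and acetic acid than wine contains. Their mean CO2 curves can still match those of larger shaken vessels, so such a match is no reassurance. Not every laboratory finds the same pattern, which is why these steps include a pilot.

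1. Inoculate 5 mL of must with 2 × 10⁶ viable cells/mL.
2. Cap tightly, vent with a 26G needle, and incubate without shaking, weighing two or three times daily.
3. Before testing fungicide, compare this setup with the shaken option, using about four strains and six replicates each.
4. Proceed if it gives lower coefficients of variation and roughly 20–80 mg/L acetaldehyde.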